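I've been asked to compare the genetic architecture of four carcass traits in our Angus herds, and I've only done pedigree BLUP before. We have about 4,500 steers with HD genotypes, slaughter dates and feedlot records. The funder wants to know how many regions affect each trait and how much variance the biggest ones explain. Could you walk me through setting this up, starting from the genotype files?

I'd fit BayesR to each trait and summarise the results in 1 Mb windows. It resembles your BLUP model, with the animal effect replaced by SNP effects that can be zero, small, medium or large. GCTB runs it efficiently, while JWAS is a good alternative for related models with extra random effects or multiple traits.

Convert the genotypes to PLINK format, with consistent allele coding and one assembly, such as ARS-UCD1.2. Keep autosomal SNPs with call rates above 95% and minor allele frequency above 1%, and animals with call rates above 90%. Compare genomic and pedigree relationships to catch duplicates and mix-ups, then fill missing genotypes with Beagle. Expect roughly 600,000 SNPs from the 777K chip.

Build contemporary groups from herd, feedlot group and slaughter date, merging or dropping those with fewer than about five steers. Fit these with slaughter age, adding principal components if they reveal structure beyond herd. Run GBLUP first, since heritabilities far from your pedigree estimates often expose data problems.

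For BayesR, use the usual variance classes of 0, 0.0001, 0.001 and 0.01 times the genetic variance, with identical settings across traits. Start with four chains of 50,000 iterations, discard 20,000, and extend until R-hat is near 1.01 or lower. Save SNP effects every 50 iterations. For each saved sample, calculate the variance across animals of each window's breeding value and divide by the total genomic variance.

To count regions, fit a model that selects whole windows (BayesN) to about 50,000 evenly spaced SNPs. At full density, nearly every window can enter, probably by fitting noise. Use one common effect variance, since window-specific variances leave the active proportion near its starting value, and start chains at 0.04 and 0.4. Fix that estimate in any HD BayesN run. Recovery isn't assured, so check it by simulating traits with known counts on your genotypes.

Give the funder each trait's heritability, the region count, the shares explained by the top window and top ten, and the number of windows needed to reach half the genetic variance, all with credible intervals. Merge adjacent windows sharing one peak. For carcass weight, the NCAPG-LCORL region on chromosome 6 is a useful positive control.

Warn them early that 4,500 steers can reveal large regions, but the total count will be rough, especially for less heritable traits. Rerun with a sparser prior and claim only the differences that persist.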